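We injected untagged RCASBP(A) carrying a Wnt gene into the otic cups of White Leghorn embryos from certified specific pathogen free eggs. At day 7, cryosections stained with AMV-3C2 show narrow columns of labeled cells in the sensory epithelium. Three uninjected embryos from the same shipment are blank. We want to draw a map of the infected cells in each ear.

AMV-3C2 detects Gag, so observed signal = vector Gag + endogenous Gag. Inherited proviruses commonly supply the second term, even in certified eggs, sometimes in clone-like columns. That term varies between flockmates, so blank controls cannot set it to zero. If a third of embryos express it, three controls all miss it with probability (2/3)³, about 30%.

We therefore need a marker without that term. The endogenous envelope is subgroup E, whereas the vector's is A. Map infection with subgroup A-specific gp85 antiserum or an in situ probe, first validated on infected and uninjected Gag-positive tissue.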